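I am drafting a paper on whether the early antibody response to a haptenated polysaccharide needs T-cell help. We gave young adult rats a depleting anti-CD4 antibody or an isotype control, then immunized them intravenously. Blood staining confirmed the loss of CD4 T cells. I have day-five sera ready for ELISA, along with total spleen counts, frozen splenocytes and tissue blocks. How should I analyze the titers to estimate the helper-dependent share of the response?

Most people would compare log titers between groups and assign any drop to missing T-cell help. In rats, that reading overlooks a second target. Most of their splenic marginal zone (MZ) B cells express CD4, nearly half at roughly T-cell intensity, although mouse MZ cells do not. These cells contribute to early IgM against blood-borne polysaccharides, so your treatment may have removed the responders themselves.

1. Measure MZ B cells in both groups before interpreting any titer. Stain the splenocytes for viability, CD45RA, HIS57, IgM and IgD. Gate MZ cells as CD45RA-positive and HIS57-bright, or IgM-high and IgD-low, and gate follicular cells separately. Avoid relying on CD1d, which is equally high on macrophages and dendritic cells.
2. Multiply each frequency by the total spleen count, then divide treated by control values for each subset. Half or more of the MZ cells could be gone with follicular cells preserved. That figure is a prediction from staining, so your own counts must decide.
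3. Count T cells with CD3 or TCRαβ in the gate. CD4 alone would include B cells, and the injected antibody may mask it.
4. Confirm CD4 on MZ cells from your control rats. If it looks spurious, repeat with a second clone and both MZ gates, leaving out cells bearing CD11b/c or OX-62.
5. Co-stain sections for CD4 and IgM or HIS57. In controls, expect CD4 mainly on T cells around arterioles, B cells in the marginal zone, and macrophages and monocytes in red pulp, with follicles largely blank. Look for a thinner MZ B-cell band after treatment.

If MZ cells have fallen, report the titer ratio as an effect of anti-CD4 treatment, because this design cannot isolate a helper-dependent share. A follow-up targeting TCRαβ would address that more directly. Preserved MZ numbers would strengthen the T-cell explanation, although the function of CD4 on these B cells remains unknown.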